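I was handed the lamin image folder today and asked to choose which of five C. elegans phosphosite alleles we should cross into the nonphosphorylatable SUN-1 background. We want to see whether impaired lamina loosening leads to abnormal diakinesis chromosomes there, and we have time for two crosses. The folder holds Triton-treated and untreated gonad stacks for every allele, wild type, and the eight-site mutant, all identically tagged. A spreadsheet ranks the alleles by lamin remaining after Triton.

What catches my eye is that every candidate keeps some of its phosphorylation sites. Those might be enough to let Triton strip the rim even where lamin never redistributes properly. If I trust the ranking, I could discard the very alleles we want.

So I need a result from the untreated stacks themselves. I'll pick the middle slice of each mitotic nucleus and each crescent-shaped transition-zone nucleus, avoiding projections, and make sure the interior clears background. After subtracting background from both means, I'll divide rim by interior. Then I'll divide each gonad's transition-zone average by its mitotic average and compare those values across genotypes, one per gonad.

Wild type should land below 1. An allele that moves toward 1 and resists Triton is strongly impaired. One that moves toward 1 but washes out normally also belongs on my shortlist. Those normal on both counts can wait.

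The ratio has a short track record, so I'll check that it separates wild type from the eight-site control, and use their scatter to decide whether I need more gonads.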